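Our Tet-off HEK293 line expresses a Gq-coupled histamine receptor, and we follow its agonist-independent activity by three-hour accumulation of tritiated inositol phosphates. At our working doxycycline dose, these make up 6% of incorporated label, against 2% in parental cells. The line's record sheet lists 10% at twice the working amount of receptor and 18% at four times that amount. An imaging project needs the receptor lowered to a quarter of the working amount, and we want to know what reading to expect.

The signal above background doubles each time the receptor doubles, from 4 to 8 to 16 percentage points. The working level therefore lies well below any ceiling in the pathway.

Proportional estimates fail when a strongly constitutive receptor, such as US28, is so abundant that extra copies add little output, probably because something downstream is nearly saturated. A tenfold loss of protein can then leave about half the signal. This line responds in proportion even above the working level, and lowering expression moves it further from saturation, so ordinary scaling is appropriate.

1. Subtract the parental reading from the working reading, which gives 6% − 2% = 4 percentage points. Only this part of the measurement depends on the introduced receptor.
2. Multiply by the fraction of receptor that will remain, which gives 4 × 0.25 = 1 percentage point. Each copy contributes about equally over this range.
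3. Add the background back to predict a reading of about 3%. The cells' own inositol lipid turnover continues when the receptor is repressed.
4. Raise the doxycycline dose, let expression settle, and compare the band with a fourfold dilution of lysate from the working condition. Protein does not fall linearly with doxycycline, so the dose alone cannot tell you that you have reached a quarter.
5. Assay the adjusted culture beside working and parental cultures, dividing inositol phosphate counts by total incorporated label. This corrects for differences in cell number and labeling. Include replicate wells, because the expected reading is only one point above background.

Plan the imaging project on a quarter of the present receptor-dependent activity. No saturation curve needs to be fitted.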